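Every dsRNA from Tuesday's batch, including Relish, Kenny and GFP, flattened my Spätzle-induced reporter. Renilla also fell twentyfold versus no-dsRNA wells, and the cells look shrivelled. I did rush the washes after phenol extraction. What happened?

You most likely poisoned the cells with phenol carried over from the rushed washes. GFP dsRNA has no target, and shrivelled cells with a twentyfold Renilla drop mean general toxicity, so this plate tells you nothing about Relish or Kenny. Residual ethanol or salt could contribute, and the same cleanup removes them.

Check the absorbance spectrum. A peak shifted from 260 towards 270 nm points to phenol, which also inflates your concentration readings. A low A260/230 fits phenol or guanidine, although a clean trace doesn't prove the prep is safe.

The RNA is probably salvageable. Extract once or twice with chloroform, then precipitate with 0.1 volumes of 3 M sodium acetate and 2.5 volumes of ethanol. Wash twice with 70% ethanol, spin again to remove the last drops, air-dry briefly and dissolve in RNase-free water. An RNA cleanup column also works. Requantify and check for an intact band on a gel.

Before repeating, treat fresh cells with Tuesday's GFP dsRNA, the cleaned version, no dsRNA and an older good prep if you have one. Look at them the next day and read Renilla at the usual time. If the cleaned RNA still kills at your normal dose, remake it with fresh water and reagents. Include MyD88 dsRNA in the repeat as your Toll positive control, with Kenny as the one that should spare induction. Even clean Relish dsRNA may lower a Spätzle-induced Drosomycin reporter in S2 cells, where the promoter can need Relish. This varies between labs, so check it against Kenny and GFP once Renilla is back to normal.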